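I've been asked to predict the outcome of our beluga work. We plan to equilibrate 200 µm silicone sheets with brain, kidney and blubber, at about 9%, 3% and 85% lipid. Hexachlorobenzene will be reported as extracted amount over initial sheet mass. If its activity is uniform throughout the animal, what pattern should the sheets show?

My first thought is a flat one, but I'm equating everything recovered with what one material holds. Whatever else feeds such a total pushes the estimate upwards. Cells weighed at the start of mitosis can seem to be building extra biomass when the excess probably comes with swelling.

My sheets will gain something besides analyte too. Lipid enters them carrying hexachlorobenzene, so all three readings will be high, and uneven inflation could pass for preferential accumulation.

I can't deduce the order from fat content. Uptake is particular to each tissue and varies twofold or more, with rough, thinly supported values of 0.3% for brain, 0.6% for kidney and 1.2% for liver and blubber averaged together, which I'll borrow as a stand-in for blubber. Perhaps brain's membrane lipids enter silicone poorly, but that is untested. With a lipid/silicone partition coefficient K of 23, I predict overestimates of about 7%, 15% and 28%.

Those figures are for planning only. I'll request microbalance weights before exposure and after wiping, rinsing and drying, then divide every result by 1 + Kf, taking the fractional gain f from the same sheet.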